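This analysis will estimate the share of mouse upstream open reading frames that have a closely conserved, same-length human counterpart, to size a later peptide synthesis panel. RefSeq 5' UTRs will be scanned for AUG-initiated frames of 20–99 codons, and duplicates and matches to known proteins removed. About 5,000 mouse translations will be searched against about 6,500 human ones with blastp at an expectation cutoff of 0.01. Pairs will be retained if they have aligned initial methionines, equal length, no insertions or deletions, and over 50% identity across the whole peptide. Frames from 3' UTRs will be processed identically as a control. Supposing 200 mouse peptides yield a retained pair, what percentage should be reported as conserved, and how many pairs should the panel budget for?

A retained pair reflects end-to-end similarity between two peptides of identical length, so the first question is how many would pass if none shared ancestry. An expectation cutoff of 0.01 across 5,000 queries allows roughly 50 chance hits, which looks substantial beside 200. However, those would mostly be short local matches between peptides of different lengths. Only a few percent would have equal length, and fewer still would align from the initial methionine, without gaps, at over 50% identity.

The shortest peptides are the most vulnerable. A 20-residue pair needs ten further matches among 19 positions. At roughly 7% chance identity per position, that happens about once in ten million comparisons, and there are probably only around a hundred thousand comparisons at that length. Longer peptides contribute progressively less. Repetitive or GC-rich sequence could raise the total to a handful, but about 50 false pairs would be needed to move the estimate by one percentage point. The 3' UTR control provides an approximate check on this background, although it may include some truly conserved sequence.

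Similarity could also persist because the underlying DNA or RNA is conserved, without selection on the peptide. That would matter for a claim of translation or function, but such frames still have the human counterparts being counted. Conversely, incomplete UTR annotations and the strict filters will hide some related frames, so the figure applies to this annotated set and this definition of conservation.

The result to report is 200 of 5,000, or 4%, of the screened mouse upstream frames having a closely conserved, same-length human counterpart. The panel should budget for about 200 pairs, taking one human partner per mouse peptide. That means about 400 peptides if both species' versions are made, slightly fewer where the sequences are identical.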